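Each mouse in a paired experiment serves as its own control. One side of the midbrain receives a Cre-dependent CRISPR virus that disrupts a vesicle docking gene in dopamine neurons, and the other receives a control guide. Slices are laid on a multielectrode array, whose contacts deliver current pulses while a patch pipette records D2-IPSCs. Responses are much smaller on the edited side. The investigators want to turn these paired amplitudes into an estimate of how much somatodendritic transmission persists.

Compare the hemispheres while both are exposed to the α2 agonist UK14,304, and verify that idazoxan reverses its effect. The reason follows from how the current arises.

An array contact excites dopamine neurons and nearby norepinephrine axons, and both activate D2 receptors. Assuming roughly additive contributions, the control response is D + N. Editing leaves a fraction f of D and spares N, giving:

Raw ratio = (fD + N)/(D + N) = f + (1 − f)N/(D + N).

The last term is the overestimate. When f is small, even a modest N can be half of the edited response. Pairing cannot cancel it, and neither can sulpiride subtraction or agonist normalization, because the receptors are shared. Activating the axons' α2 autoreceptors drives N toward zero and the ratio toward f.

1. Patch one cell per slice with AMPA, NMDA, GABA-A and GABA-B receptors blocked, and allow at least five minutes after break-in.
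2. Deliver five pulses at 40 Hz every minute, at one intensity suited to the array. Average three stable peaks as B.
3. Perfuse 1 µM UK14,304 for about eight minutes, and average three plateau responses as U.
4. Change to 1 µM idazoxan for about eight minutes and average three peaks, which should return toward B.
5. Average by side within mice, then calculate 100 × mean U(edited) / mean U(control). Bootstrap whole mice, and show the B ratio too.

The model predicts similar B − U on both sides, but greater (B − U)/B after editing. Matching fractions suggest rundown or drug action on dopamine neurons. Also compare capacitance-normalized responses to 1 and 10 µM dopamine, and check that tetrodotoxin and sulpiride each eliminate the residual.

This estimates drug-resistant transmission, which need not be linear in release. Some N may escape suppression, its transmitter could be norepinephrine or dopamine, and unedited cells or persisting protein may support what remains.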